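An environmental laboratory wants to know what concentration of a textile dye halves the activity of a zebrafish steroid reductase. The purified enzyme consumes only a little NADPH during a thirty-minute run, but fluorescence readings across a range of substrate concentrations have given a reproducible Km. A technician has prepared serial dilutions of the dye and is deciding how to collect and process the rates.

Fluorescence can decline without any catalysis, whereas the steroid product has essentially no background.

**1. Why does that difference matter here?**

The dye may suppress fluorescence while slowing an already feeble reaction. Enzyme-free mixtures can then lose signal faster than complete ones, giving negative corrected rates. A reproducible Km cannot exclude this, and recalibrating with dye present changes only the scale.

**2. How should the technician obtain the rates?**

She should measure product directly. With a single-product substrate just below Km, she incubates triplicate dilutions, solvent controls and dye-containing blanks for one interval within the linear range. She stops them with cold acetonitrile, adds internal standard, clears the protein and quantifies by chromatography and mass spectrometry against authentic product. Provided blanks are product-free, v = [product]/time. She fits v/v₀ = 1/[1 + ([dye]/IC50)^h], where v₀ is the control rate and h is the slope factor.

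**3. Could fluorescence still be adequate?**

Possibly, because the evidence comes from just one other enzyme system. Inhibited slopes must clearly exceed matched blanks and agree with product measured from those same wells.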